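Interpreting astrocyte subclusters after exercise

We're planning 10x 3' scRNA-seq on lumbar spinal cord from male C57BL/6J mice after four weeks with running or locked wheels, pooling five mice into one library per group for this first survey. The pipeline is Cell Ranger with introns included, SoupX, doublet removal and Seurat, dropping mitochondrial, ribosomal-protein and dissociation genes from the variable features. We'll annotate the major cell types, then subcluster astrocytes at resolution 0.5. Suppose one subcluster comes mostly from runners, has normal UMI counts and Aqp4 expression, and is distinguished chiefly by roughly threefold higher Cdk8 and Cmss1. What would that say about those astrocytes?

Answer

It is tempting to build a story from those names, since Cdk8 regulates transcription and Cmss1 encodes an RNA-binding protein. But a real astrocyte response to running should bring along a recognisable programme, perhaps metabolic, synaptic or reactive genes. When these two lead almost alone, it is worth asking what their reads have in common.

In the mouse reference, both loci contain intronic sequence resembling ribosomal RNA. Some rRNA always gets captured in a 3' library, and with introns included, those reads can be counted as expression of the host gene. Because rRNA is so abundant, a modest change in carryover could produce a threefold rise in both. Dropping ribosomal-protein genes does nothing about this, as those are separate, ordinary messenger RNAs.

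Normal UMI counts and Aqp4 argue against empty droplets or misidentified cells, and doublets should bring markers of another lineage. None of that excludes a shift in rRNA content. Nor does SoupX, which subtracts an estimated ambient contribution and will not reliably remove misassigned reads originating inside the cells.

The enrichment in runners sounds like independent support, but your runners are also one pooled suspension, one capture and one library. Any difference in cell damage, washing or reverse transcription follows the exercise label exactly. Pooling five mice averages over animals without replicating those steps, and subclustering a fairly uniform population readily turns such an offset into its own cluster.

I would read this as ordinary astrocytes separated by library-specific rRNA carryover, providing no evidence of an exercise-induced state. I think that is very likely, although it does not mean running has no effect on astrocytes. Before naming the cluster, check whether the same pair rises in other cell types from that library, alongside Gm42418 or Lars2 if annotated. Then remove those rRNA-associated genes from the variable features and recluster, which needs no new animals or sequencing. I expect the cells to merge back among the other astrocytes.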